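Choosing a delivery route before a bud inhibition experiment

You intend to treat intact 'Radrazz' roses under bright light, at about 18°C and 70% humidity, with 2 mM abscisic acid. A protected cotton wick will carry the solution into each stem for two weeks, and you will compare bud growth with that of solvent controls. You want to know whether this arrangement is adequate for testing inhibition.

No change is needed. The fault to watch for with rose wicks arises when they carry sugar at 300 mM or higher: water evaporates and crystals develop despite the protection. That is when to switch to a cut leaf rachis.

Your feed is a dilute hormone. Abisscic acid at 1.25–2.5 mM, given by protected wick, inhibits the adjacent bud under high light, and 2 mM lies within that span. Fit the same wicks to treated and control plants, keep the reservoirs filled, and run the experiment as designed.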